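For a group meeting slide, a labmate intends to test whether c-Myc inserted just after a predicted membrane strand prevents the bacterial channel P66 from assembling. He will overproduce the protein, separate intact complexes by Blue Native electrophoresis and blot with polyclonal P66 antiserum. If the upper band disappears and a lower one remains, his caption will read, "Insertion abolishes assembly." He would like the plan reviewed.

The usual first move would be to repeat that blot, but the same antiserum could miss the same complex twice. In overproduced, c-Myc-tagged P66, it shows just a smaller form of one mutant whose full-size complex appears with anti-tag. Simply switching antibodies is inadequate, because anti-tag misses C-terminally tagged P66 on native blots.

He should verify membrane delivery and solubility in 1.25% digitonin, then run the same extracts on duplicate 4–16% gels. Each needs equally expressed untagged wild type and a strain without P66. One blot gets antiserum at 1:10,000, and the other gets anti-Myc at 1:500. A specific full-size band on either means that some complex forms. Smaller forms alone on both, beside fully assembled wild type, make impaired assembly or stability likely. Function needs separate bilayer recordings and a cellular assay.

"Will two antibodies definitely settle it for my construct?" he asks.

No, some mutants stay unresolved. If one antibody shows nothing, try more of it and a longer exposure. If it stays blank, caption the slide with only what each antibody detected.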